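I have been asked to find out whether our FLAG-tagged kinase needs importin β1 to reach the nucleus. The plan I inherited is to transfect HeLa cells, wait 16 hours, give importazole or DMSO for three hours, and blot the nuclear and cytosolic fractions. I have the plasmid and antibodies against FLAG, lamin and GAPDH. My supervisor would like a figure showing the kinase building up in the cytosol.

I should not promise that buildup. Three hours of importazole can reduce the overall amount of a transiently expressed protein. Even with import blocked, I might lose about half the nuclear signal and a little cytosolic signal too. Nuclear loss alone could therefore exaggerate the defect.

What the plan lacks is a non-nuclear FLAG protein on the same promoter, also given drug and DMSO. Its cytosolic band will estimate the general decline, and its nuclear band will show me background.

After checking fraction purity with both markers, I will calculate N as nuclear FLAG over lamin and C as cytosolic FLAG over GAPDH. Then R = (N_drug / N_DMSO) / (C_drug / C_DMSO) cancels any uniform loss. I will claim dependence only if R stays below one across at least three independent experiments, the kinase's nuclear signal is well above background, and the control shows no similar nuclear loss.

Evidence for this decline is narrow, labs disagree, and my control might not track the kinase. I will blot whole lysates for both constructs, with and without drug. If totals plunge, I will check viability and shorten the treatment.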